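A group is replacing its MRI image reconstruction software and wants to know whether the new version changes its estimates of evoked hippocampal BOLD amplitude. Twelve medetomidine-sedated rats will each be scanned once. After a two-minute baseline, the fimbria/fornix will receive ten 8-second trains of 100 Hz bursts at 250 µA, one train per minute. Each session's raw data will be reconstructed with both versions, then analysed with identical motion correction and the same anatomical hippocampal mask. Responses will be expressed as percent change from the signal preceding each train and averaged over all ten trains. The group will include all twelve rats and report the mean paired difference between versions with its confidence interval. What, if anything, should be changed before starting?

The quantity wanted is the difference between two reconstructions of the same raw data. Each rat therefore supplies identical physiology, motion and acquisition noise to both sides, and I need to see whether anything large survives that subtraction.

The stimulation catches my attention first. Bursts at 100 Hz into the fimbria/fornix could provoke afterdischarges or make later responses shrink. An ordinary haemodynamic response should largely settle within thirty seconds or so, comfortably inside the 52-second gap, whereas depression after an afterdischarge could last minutes. That would matter for a study of normal hippocampal responses. Here both versions receive the same altered trains and baselines, so it cannot create a difference between equivalent reconstructions. Drift in medetomidine sedation is shared in the same way, and the run lasts only about twelve minutes.

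Next I consider the sizes. Responses might be one to a few percent, varying between rats by perhaps a percentage point, but most of that variation should cancel. With twelve pairs, the 95% interval extends about 0.64 standard deviations of the paired differences on either side of the mean. If those differences scatter by 0.1 percentage points, that gives roughly 0.06, which is small beside a 2% response. If they scatter more, the interval will show it.

Could the analysis mislead? A global change in intensity scaling drops out of percent change. Differences in smoothing, offset or noise floor would remain, but those are real software effects on the estimate. Motion correction might return slightly different parameters from the two image sets, which is also part of what switching would do in practice. The shared anatomical mask avoids selecting voxels by either version's activation, and keeping all twelve rats avoids selecting animals by outcome. A flipped or shifted image grid would misplace the mask, but should be obvious during routine registration.

I would run the study as designed, without changes. I'm confident that the paired difference and its interval will answer the group's question for this acquisition and stimulus, although I can't predict whether the versions will agree.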